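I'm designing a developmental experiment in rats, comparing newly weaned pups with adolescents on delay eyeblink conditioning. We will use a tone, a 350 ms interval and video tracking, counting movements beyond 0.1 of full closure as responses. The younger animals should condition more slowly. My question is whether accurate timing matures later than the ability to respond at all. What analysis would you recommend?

I would go beyond comparing mean latencies. In mice there are anecdotal signs that this threshold catches random lid movements, which could conceivably make weak learners seem mistimed. Patterns from light-cued, magnetically recorded mice may not carry over to your rats, but your recordings let you check.

Draw amplitude against latency at both ages. Model onset and peak time with and without each trial's amplitude, and see whether the adjusted age effect matches that among big blinks of similar size. Bear in mind that adjustment could remove the very immaturity you want to measure.

The deciding measurement is therefore the false detection share. Run the same threshold, window and stability test over stimulus-free video, avoiding baselines chosen for being still, and divide by the detection rate on tone trials. If the share is large, treat a higher threshold as an experiment, checking that it clears uncued detections and leaves enough pup responses.

Stay with the unadjusted age effect if the models agree or false detections are few. If pups have the higher share and adjustment shrinks the effect, put the adjusted estimate first and give both.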